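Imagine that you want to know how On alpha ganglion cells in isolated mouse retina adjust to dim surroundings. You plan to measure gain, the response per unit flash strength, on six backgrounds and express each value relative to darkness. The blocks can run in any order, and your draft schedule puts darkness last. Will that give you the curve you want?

That schedule assumes that darkness means the same thing before and after light. In On parasol ganglion cells of isolated peripheral macaque retina, it doesn't. Their gain sits a little below its maximum in darkness, and closer to it after a background. Whether mouse cells share this behavior is an open question, but if they do, your denominator would carry the history of the experiment into every point.

Moving darkness to the front costs you nothing, so move it. Before trusting any later dark block, take fresh tissue and measure dark responses at two or three fixed flash strengths. Wait in darkness for one experiment's duration and repeat them. Next measure a dim reference, run your backgrounds, and repeat both reference and darkness. Start with 0.05 photoisomerizations per rod per second, a workable reference in those macaque cells.

Judge differences against trial variability. If nothing changes, darkness serves. If the reference changes, or darkness changes before light, wait, retest and exclude persistent shifts. If only darkness after light changes, try normalizing to the opening dark responses and monitoring drift on the dim background.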